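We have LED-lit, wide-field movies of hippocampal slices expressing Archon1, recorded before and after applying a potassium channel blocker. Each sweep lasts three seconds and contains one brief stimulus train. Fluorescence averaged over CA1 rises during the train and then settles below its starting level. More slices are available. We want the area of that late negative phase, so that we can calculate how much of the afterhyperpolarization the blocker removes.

Start from where the light originates. Without stimulation, a patch emits U(t) = I(t) + B(t), where I comes from the indicator and B from background. If the indicator supplies a fraction w of the initial light, and the two sources lose fractions a and b during a sweep, the patch loses

L = w × a + (1 − w) × b.

Archon1's reputation says that a is small in single cells under a strong red laser. It says nothing about w or b. Weak excitation lowers w, so fading autofluorescence could dominate, although that cause is unconfirmed. Allow for several percent per sweep, potentially more than with ArcLightD or chi-VSFP and more than the response itself.

Stimulation adds a voltage signal R(t), giving S(t) = U(t) + R(t). Subtracting only the starting value leaves R(t) + U(t) − U(0), whose drift term resembles a hyperpolarization and accumulates in your area. You therefore need U(t) itself.

1. In every field and drug condition, record unstimulated sweeps with matching illumination and duration.
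2. Before filtering, calculate 100 × (F_start − F_end) / F_start. Report resting brightness and absolute loss as well, since dimness alone can inflate a percentage.
3. Image unlabeled slices through the same filters to estimate B and its fading.
4. Calculate [S(t) − U(t)] / F_rest, where F_rest is resting fluorescence. An exponential fitted outside the response can replace U, but population signals need well over a tenth of a second to fall to about a third of peak, so exclude tails generously. Here a fit could also absorb the late phase, which favors measured sweeps.
5. Apply the same correction to an independent unstimulated sweep and check that it becomes flat.
6. Integrate the corrected response and that residual over the same late window.

Only if the control area clearly exceeds the residual area should you calculate the fraction removed, 1 − A_blocker / A_control.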